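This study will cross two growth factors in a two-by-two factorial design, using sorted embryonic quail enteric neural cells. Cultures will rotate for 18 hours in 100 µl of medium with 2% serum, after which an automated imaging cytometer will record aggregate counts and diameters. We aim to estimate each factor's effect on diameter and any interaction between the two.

All four arms will start at 0.3 million cells/ml, with sorted fraction, rotation speed and duration held equal. Diameter is approximately stable across 0.17–0.5 million cells/ml, whereas 0.67–1.0 million produces many more aggregates of smaller size. Comparing arms without controlling input could therefore yield a false main effect or interaction, however precise the cytometer. Competition among clusters and medium depletion are both unproven explanations, and the design depends on neither. We will record starting counts, repeat any set loaded outside the stable range, and model each tube's mean diameter with preparation as a block.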